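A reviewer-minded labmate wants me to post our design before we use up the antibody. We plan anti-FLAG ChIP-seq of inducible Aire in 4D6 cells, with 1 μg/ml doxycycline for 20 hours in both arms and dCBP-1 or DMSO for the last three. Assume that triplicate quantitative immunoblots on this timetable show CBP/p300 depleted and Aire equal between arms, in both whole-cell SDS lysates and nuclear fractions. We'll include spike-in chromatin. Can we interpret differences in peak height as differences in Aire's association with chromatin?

Yes, you can, and your doses should stay as they are.

The thing that can complicate this sort of comparison is a drug changing the quantity of the induced protein. In your cell line, Gal4DBD-CTT, a fusion built from Aire's tail, ends up a little higher after 24 hours with dCBP-1 or A-485, and a brief degrader treatment late in a day-long induction might lift Aire as well. Since spike-ins don't compensate for that, people whose arms differ should titrate doxycycline in the treated arm before comparing peaks.

Your stated blot result settles the matter for your experiment. It is replicated, it uses the timetable of the ChIP, and it shows an active drug with equal Aire in both the whole cell and the nucleus. There is no excess to remove, regardless of what drives the rise elsewhere. Reducing doxycycline now would leave the treated cells short of Aire and could lower their peaks for that reason alone.

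Use 1 μg/ml in both arms, normalise to the spike-in as usual, and compare the peaks.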